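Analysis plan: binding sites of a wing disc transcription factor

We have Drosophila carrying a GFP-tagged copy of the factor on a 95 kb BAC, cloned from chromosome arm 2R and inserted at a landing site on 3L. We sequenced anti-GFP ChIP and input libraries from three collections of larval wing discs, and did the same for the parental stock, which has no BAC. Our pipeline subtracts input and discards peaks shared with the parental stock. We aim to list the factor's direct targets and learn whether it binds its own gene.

All peaks in the BAC's source interval will be excluded by default. Reads from the construct align to 2R, so the factor's gene and its cloned neighbors have extra coverage in tagged flies. Input subtraction leaves background differences there magnified, and the parental stock has no extra copies to reveal the effect. Suspect calls could make up a quarter or more of a short peak list.

1. We will obtain the full clone coordinates in our assembly. Failing that, we will align its end sequences or locate the plateau in tagged versus parental input coverage.
2. We will call peaks and apply both controls, adding a comparison of ChIP/input ratios between genotypes. Ratios should cancel copy number, but we will verify the outcome.
3. We will compare the interval's peak count with N × L/G, where N is total peaks, L is 95 kb and G is the mappable genome size. Because real sites cluster, we will also count peaks in the 95 kb on either side.
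4. We will set aside every peak in the interval, regardless of score. Agreement among collections earns no exemption, since all three carry the BAC.
5. We will derive the motif from the remaining peaks.
6. We will restore a peak only on independent evidence, such as a strong motif match near a distinct summit, after checking how often random peak-sized windows in the interval match. Unsupported peaks will stay unresolved, including any suggesting self-regulation.
7. We will then assign genes and test functional enrichment, reporting the interval and all excluded and restored peaks.

The final list should have no pile-up bounded by the clone's ends, and excluded peaks should be comparatively motif-poor. Evidence for this filter is limited, copy number is only the likely cause, and real sites without motifs may be lost. If the interval's density and motif frequency prove ordinary from the outset, we will simply flag its peaks.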